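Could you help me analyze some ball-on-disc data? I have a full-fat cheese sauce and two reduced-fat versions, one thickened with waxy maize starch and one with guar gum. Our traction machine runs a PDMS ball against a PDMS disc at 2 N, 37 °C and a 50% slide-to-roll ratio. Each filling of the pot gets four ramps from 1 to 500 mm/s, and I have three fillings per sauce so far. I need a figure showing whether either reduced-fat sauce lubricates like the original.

Your figure should have four panels, one per ramp. Rolling and sliding work a warm emulsion, so ramp 1 sees nearly intact sauce and ramp 4 sees well-sheared sauce. Friction may fall further in your thickened versions. If you drop ramp 1 as running-in, they could appear to match the original despite starting far apart. Averaging all four ramps would also shrink the gap.

1. Confirm that all fillings had the same warm-up, ramp duration and pauses. Repeat any that did not. For conclusions about the recipes, use independently cooked batches.

2. For each sauce, speed and ramp number k, average the friction coefficient over fillings A, B and C: mean μ_k = (μ_Ak + μ_Bk + μ_Ck)/3. Take the standard deviation of those same three values.

3. Draw all three sauces in each panel against log speed, and compare them only within a panel.

4. Retain the slowest speeds, where differences may be largest. Your range could miss the boundary friction peak, so extend it downward if the machine allows. Expect the fastest speeds to reflect mainly viscosity.

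5. For each filling, calculate the fractional drop from first to last ramp, (μ₁ − μ₄)/μ₁, at the peak or at one fixed low speed. Compare these drops between sauces.

6. Test the surfaces by cleaning and reusing one ball and disc throughout a batch. High friction that returns with every refill cannot be due to permanent wear. Drops that differ between sauces further suggest sample change, although running-in may contribute. A drop seen only on new surfaces suggests conditioning.

7. Remove ramp 1 only if it reflects conditioning alone. Merge ramps only if they agree within replicate scatter for all three sauces.

Thickened sauces may need to break down before releasing an oil film, but that explanation is unconfirmed. Also avoid claiming that any one ramp best represents eating, as this has not been established.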